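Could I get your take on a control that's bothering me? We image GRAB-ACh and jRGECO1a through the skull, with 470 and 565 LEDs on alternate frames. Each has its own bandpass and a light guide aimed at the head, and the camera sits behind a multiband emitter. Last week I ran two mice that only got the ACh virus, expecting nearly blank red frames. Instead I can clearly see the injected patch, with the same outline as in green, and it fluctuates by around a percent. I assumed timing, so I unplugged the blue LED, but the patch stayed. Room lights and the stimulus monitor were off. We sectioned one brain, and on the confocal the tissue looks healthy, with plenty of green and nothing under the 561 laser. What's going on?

My best bet is that your 565 LED is exciting GRAB-ACh through a violet leak. These LEDs are usually phosphor-converted and also emit near 425 nm, where a bandpass may no longer block well. Your light guide has no dichroic to remove that light, and your multiband emitter passes the resulting green fluorescence. That fits the patch surviving with 470 unplugged but vanishing under a clean 561 laser. The fluctuations could be blood absorption, ACh or both.

Add a 450 nm longpass to the 565 excitation path and image an ACh-only mouse with and without it. If the patch dims beyond ordinary transmission loss, that's the leak, so leave the filter in and repeat affected recordings. A red-only emission filter before the camera should also remove the patch if it's green emission. Check the exciter's violet blocking and seating, and mount it in collimated light, since angled rays shift its passband bluer.

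If the patch persists, suspect reflected excitation or autofluorescence modulated by blood, and check for exciter/emitter overlap. Either way, repeat this control before unmixing or trusting ACh/calcium correlations.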